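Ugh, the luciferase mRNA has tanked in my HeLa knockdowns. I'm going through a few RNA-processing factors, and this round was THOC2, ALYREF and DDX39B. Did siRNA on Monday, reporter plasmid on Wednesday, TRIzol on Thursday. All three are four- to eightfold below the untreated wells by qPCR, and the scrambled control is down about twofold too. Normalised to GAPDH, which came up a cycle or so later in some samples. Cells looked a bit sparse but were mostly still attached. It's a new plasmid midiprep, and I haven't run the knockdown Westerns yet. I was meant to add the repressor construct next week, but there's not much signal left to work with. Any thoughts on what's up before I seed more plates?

My best bet is a real knockdown effect on top of transfection toxicity. THOC2, ALYREF and DDX39B all belong to the TREX export complex, and poorly exported mRNA tends to be degraded in the nucleus, so all three could well lower your reporter. Scrambled is the proper baseline, though, which makes the specific drop about two- to fourfold.

The twofold loss with scrambled and the sparse cells suggest that back-to-back transfections are hurting, and sicker knockdown cells may also take up less plasmid. If RNA input was equal, later GAPDH means your normalisation could be understating the loss. The midiprep is a weaker suspect, assuming the untreated wells got it too, although endotoxin could add to the stress.

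Before seeding more, run the Westerns if you have lysate, or check knockdown by qPCR. Add 18S as a second reference, and include DNase treatment and no-RT controls, because plasmid carried through TRIzol amplifies just like reporter cDNA.

Then do one small pilot with untreated, lipid-only, scrambled and knockdown wells. Try 5 to 10 nM siRNA, change the medium four to six hours after plasmid transfection, and seed so cells are 70 to 80% confluent when the plasmid goes in. Compare harvests at 48 and 72 hours after siRNA, giving plasmid 24 hours beforehand. Measure plasmid DNA against a genomic locus in washed parallel wells. Less plasmid per cell points to delivery, while similar plasmid with less mRNA points to expression, and nuclear/cytoplasmic fractionation will show whether export is involved. A co-transfected Renilla won't settle this, since its mRNA may need TREX too.

I'd hold the repressor until the reporter sits at least five cycles clear of no-RT background, then compare it with empty vector within each knockdown. You may already have that room, as an eightfold drop is only three cycles. If delivery stays uneven, switch to a stably integrated, inducible reporter and turn it on after knockdown.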